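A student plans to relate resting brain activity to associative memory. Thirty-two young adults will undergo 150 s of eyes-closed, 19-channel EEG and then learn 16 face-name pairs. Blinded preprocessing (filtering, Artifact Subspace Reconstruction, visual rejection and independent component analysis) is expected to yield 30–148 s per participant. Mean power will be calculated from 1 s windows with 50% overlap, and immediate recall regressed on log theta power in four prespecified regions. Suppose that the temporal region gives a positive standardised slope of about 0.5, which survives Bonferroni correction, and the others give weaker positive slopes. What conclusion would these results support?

The results would support the conclusion that young adults with higher resting theta power over the temporal region tend to recall more face-name pairs immediately after learning. A standardised slope of 0.5 in a single-predictor model accounts for about a quarter of the variance. With 32 participants, the 95% confidence interval for the correlation is roughly 0.2 to 0.7, so its strength is only loosely known.

The finding is credible because the regions were prespecified, preprocessing was blinded, and the result survived correction for four tests. The EEG also preceded learning, so it could not reflect a reaction to doing well or badly.

The nearly fivefold range in retained data might seem able to create such an association. However, power is averaged across windows, so a longer recording makes the estimate more precise without making it systematically larger. Even 30 s supplies up to 59 overlapping windows, giving a sampling error of roughly 10–15%, whereas theta power commonly differs severalfold between people. Error of that size would slightly flatten the slope. Even if restless participants both lost more data and remembered less, duration alone would not lower their mean power. Any remaining eye or movement artifact would tend to raise their theta, pairing high power with poor recall, which is opposite to the result. Unequal recording lengths therefore do not alter the interpretation.

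The weaker positive slopes elsewhere are compatible with a widespread association that is clearest at temporal electrodes, since significance in one region does not establish that it differs from the others. The student should report all four slopes with their intervals and conclude that resting temporal theta is a positive correlate of immediate associative recall, without claiming that it causes better memory.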